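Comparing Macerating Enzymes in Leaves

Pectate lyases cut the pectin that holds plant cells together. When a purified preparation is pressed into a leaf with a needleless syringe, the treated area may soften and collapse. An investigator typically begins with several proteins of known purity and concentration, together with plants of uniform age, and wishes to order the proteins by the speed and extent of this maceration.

The most consequential choice is the infiltration buffer. A single buffer looks impartial, yet an enzyme that macerates within hours near its pH optimum may do almost nothing for days far from it. Expressing the proteins in the leaf is no remedy, since the tissue then dictates the pH.

Each optimum is therefore measured beforehand. Cleavage of 0.2% polygalacturonate in 0.1 mM calcium chloride is followed at 235 nm in overlapping buffers from about pH 3.8 to 10. The blank-corrected slope gives the rate:

Rate (µmol per mL of reaction per minute) = absorbance change per minute ÷ (4.6 × path length in cm).

Every enzyme is next dialyzed into its own optimal, phosphate-free buffer and infiltrated at a common concentration of 0.3 to 0.5 mg/mL with equal calcium. Softening is judged against an adjacent patch of its final dialysate, which reveals acid or alkali injury.

The resulting order describes performance under favorable conditions. One buffer suffices when the profiles prove similar. Because the supporting evidence is sparse, investigators should gauge the effect by also infiltrating in a shared buffer.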